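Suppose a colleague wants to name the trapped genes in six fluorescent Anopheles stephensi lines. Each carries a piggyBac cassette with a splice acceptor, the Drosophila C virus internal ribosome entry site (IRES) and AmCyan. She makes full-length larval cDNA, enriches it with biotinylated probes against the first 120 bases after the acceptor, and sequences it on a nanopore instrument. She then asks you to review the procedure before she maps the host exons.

The probes need to move. In this mosquito, expect host exons to bypass the cassette's designed acceptor and join a cryptic one 15 nucleotides before the AmCyan start codon, although the evidence is one pooled sequencing run. Larvae can still fluoresce, but those transcripts have lost the IRES and her entire probe target. Long reads cannot recover molecules discarded during capture. She should repeat the enrichment with probes inside the AmCyan coding sequence, which both splice forms contain, and follow each read upstream to find where cassette gives way to host.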